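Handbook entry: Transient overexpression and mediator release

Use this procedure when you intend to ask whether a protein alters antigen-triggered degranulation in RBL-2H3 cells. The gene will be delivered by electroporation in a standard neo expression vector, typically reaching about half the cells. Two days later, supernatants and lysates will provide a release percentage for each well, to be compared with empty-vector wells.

1. Verify mammalian neomycin resistance on both plasmids, since transfectants must survive G418.
2. Rest the electroporated cells for 24 hours to allow recovery.
3. **Treat construct and control with 0.6 mg/ml G418 for the next 24 hours.** Expressers rise to about nine in ten, which can uncover effects that unselected wells conceal. Removing nonexpressers probably explains the gain, but more protein per cell may contribute.
4. Include antigen-free wells to measure spontaneous release.
5. At 48 hours, assay matched numbers of viable survivors so that the groups are comparable.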